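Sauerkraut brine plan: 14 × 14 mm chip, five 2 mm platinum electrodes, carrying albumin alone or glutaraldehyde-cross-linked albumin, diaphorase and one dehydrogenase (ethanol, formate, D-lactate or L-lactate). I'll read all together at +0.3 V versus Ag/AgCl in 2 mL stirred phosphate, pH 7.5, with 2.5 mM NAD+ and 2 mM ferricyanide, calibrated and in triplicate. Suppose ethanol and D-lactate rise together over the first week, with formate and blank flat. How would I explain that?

Two signals rising together on one small chip could mean that one electrode is picking up its neighbour's NADH or ferrocyanide. However, anything escaping a membrane is swept into 2 mL of stirred buffer and greatly diluted. Stray ferrocyanide would also register on the blank, and stray NADH on the formate electrode, which contains diaphorase. Both are flat, which also argues against ascorbate or other directly oxidised brine components. Substrate confusion is no better an explanation, since alcohol dehydrogenase does not appreciably oxidise lactate, nor D-lactate dehydrogenase ethanol.

The pairing fits the microbiology well. Early sauerkraut is typically dominated by Leuconostoc mesenteroides and its relatives, which split glucose through the phosphoketolase pathway into roughly one lactate, one ethanol and one CO2. Their lactate is mainly the D isomer, and formate is not a normal product. Ethanol may fall short of a 1:1 ratio because reducing fructose to mannitol favours acetate instead.

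Both rises are real and reflect the early heterofermentative stage, most likely driven by Leuconostoc.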